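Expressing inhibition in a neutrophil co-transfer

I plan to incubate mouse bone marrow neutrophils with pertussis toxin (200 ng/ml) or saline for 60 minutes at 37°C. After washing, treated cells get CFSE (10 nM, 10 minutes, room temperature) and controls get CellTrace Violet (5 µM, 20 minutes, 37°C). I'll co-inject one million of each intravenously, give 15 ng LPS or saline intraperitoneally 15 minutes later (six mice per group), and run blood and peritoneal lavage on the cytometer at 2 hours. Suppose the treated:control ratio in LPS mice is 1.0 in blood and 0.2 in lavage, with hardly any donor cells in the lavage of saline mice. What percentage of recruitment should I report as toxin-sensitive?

Pertussis toxin inactivates Gi proteins, blocking signalling from most chemoattractant receptors, and the effect persists well beyond your two-hour window. With co-transfer, both populations meet the same inflammation in the same mouse. Dividing the lavage ratio by the blood ratio therefore gives recruitment relative to the cells available, and the nearly empty saline lavages show that this recruitment depends on LPS.

Could the different labels account for the gap? They would have to alter migration fivefold while leaving circulating numbers equal, which is implausible for these dyes at these doses. The treated cells also get much the milder staining, so any harm from labelling should fall mainly on the controls and slightly understate inhibition.

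Report that about 80% of recruitment is toxin-sensitive: 100 × (1 − 0.2/1.0). Calculate this for each LPS mouse using its own blood ratio, then give the mean and confidence interval for the six animals. Describe it as inhibition of donor neutrophil recruitment to the peritoneum at two hours.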